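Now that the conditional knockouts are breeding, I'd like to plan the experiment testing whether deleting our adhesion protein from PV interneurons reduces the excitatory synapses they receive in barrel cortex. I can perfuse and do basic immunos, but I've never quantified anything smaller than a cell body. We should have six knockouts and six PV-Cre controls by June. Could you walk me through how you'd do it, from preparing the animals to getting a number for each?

I'd count Homer1 puncta apposed to presynaptic boutons along PV dendrites, ending with one density per mouse. First settle how you'll see the dendrites, because PV staining fills them incompletely and could change in the knockout. A Cre-dependent tdTomato reporter works if it's already in your cross. Otherwise, inject a dilute Cre-dependent fluorescent AAV three weeks before perfusion, which also gives sparser, more traceable cells.

Use mice matched for age and sex, ideally littermates, at around P60. PV-Cre recombines gradually from about the second postnatal week, so confirm that your protein has gone. Perfuse with 4% formaldehyde, postfix for just two hours to limit epitope masking, and cut 50 µm coronal sections. Stain for the reporter, Homer1 and VGLUT1, using VGLUT2 on adjacent sections for thalamic inputs. Start with primaries at about 1:500 to 1:1000 for two to three days at 4°C in 0.3% Triton, processing both genotypes together.

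Choose your layer beforehand, using the VGLUT2 barrels to locate layer 4. Image with a 63x, 1.4 NA oil objective, roughly 70 nm pixels and 0.2 µm steps, keeping settings constant. Stay at a consistent depth near the surface, since synaptic antibodies often penetrate poorly. Aim for ten cells per mouse across three sections, with two or three 20 to 30 µm segments each, at matched distances from the soma.

With the files blinded, measure each segment in 3D using Fiji's SNT. Step through individual planes, counting Homer1 puncta that lie within the dendritic outline and touch a VGLUT bouton, as projections create false contacts. Repeat a subset with the dendrite channel rotated 90 degrees to estimate chance overlap. Calculate puncta per 10 µm for each cell, average within each mouse, and compare the six against six with Welch's t-test.

Before June, run everything on a spare mouse and count the same stacks twice to check your consistency.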